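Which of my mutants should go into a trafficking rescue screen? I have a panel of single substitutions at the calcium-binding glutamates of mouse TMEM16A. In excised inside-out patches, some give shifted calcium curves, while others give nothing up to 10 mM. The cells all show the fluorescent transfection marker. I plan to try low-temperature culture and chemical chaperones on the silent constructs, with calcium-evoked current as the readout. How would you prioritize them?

First find out whether they need rescuing. A channel with a damaged calcium site can sit in the plasma membrane and ignore 10 mM calcium. Delivering more copies to the surface would probably leave your readout flat.

Sort the panel with an activator that largely escapes the effects of these substitutions. For your channel, that is cadmium. It looks unpromising on wildtype, where half activation takes roughly 1 mM, against 1 µM for calcium and 8 µM for strontium. However, that ranking does not carry over to mutants. Strontium shares calcium's preference for oxygen ligands and loses potency with it. The softer cadmium ion generally keeps an EC50 in the submillimolar to millimolar range, so it can open constructs that 10 mM of either other ion cannot. You do not have to engineer a cysteine.

Dissolve CdCl₂ to 10 mM in 140 mM NaCl with 10 mM HEPES at pH 7.2, and leave out all chelators. Run a pilot from 10 µM to 10 mM at +60 mV on wildtype and your silent constructs, expecting very little at 100 µM. Fit the currents to I = Imax/[1 + (EC50/c)^h], with c the concentration and h the Hill coefficient. A curve that is still climbing gives only a lower bound on the EC50.

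Then give each patch its calcium series, followed by 10 mM cadmium and a wash. Accept the response only if it reverses and is missing from untransfected controls.

Constructs that answer only to cadmium have an activation defect and at least some working surface channels, so move them down your list. Their current may be unsaturated, so do not use its size to measure surface expression. Those that answer to neither ion remain unexplained, particularly if the patch ran down. Check them by surface biotinylation, and screen the ones with poor delivery.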